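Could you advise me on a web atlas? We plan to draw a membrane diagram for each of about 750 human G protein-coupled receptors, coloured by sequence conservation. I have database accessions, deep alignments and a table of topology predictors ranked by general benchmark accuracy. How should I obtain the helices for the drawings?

Your ranking was earned on a broad assortment, while your targets are all of one kind. Guidance tuned to one class tends to forecast that class's outcome wherever it is used. In newborn mice, a vector dose that is modest by gene-delivery standards can seed dozens of vascular lesions instead of a few, possibly in part because young vessels are especially susceptible.

Your table could similarly promise too much. A weakness counted once in a benchmark can recur throughout a family, and the atlas would show ordinary receptors with extra or missing helices.

High general accuracy, deep alignments and a famous fold are no assurance here. Some well-rated tools find seven helices only about half the time, although findings are mixed between labs.

Start from curated annotations, remembering that many are predictions themselves. For gaps, remove signal peptides and test several algorithms on well-characterized receptors in your own pipeline. Combine them in a consensus, weighting each by its accuracy from 0 to 1 and experimental evidence by about 20. Inspect every count other than seven before drawing it.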